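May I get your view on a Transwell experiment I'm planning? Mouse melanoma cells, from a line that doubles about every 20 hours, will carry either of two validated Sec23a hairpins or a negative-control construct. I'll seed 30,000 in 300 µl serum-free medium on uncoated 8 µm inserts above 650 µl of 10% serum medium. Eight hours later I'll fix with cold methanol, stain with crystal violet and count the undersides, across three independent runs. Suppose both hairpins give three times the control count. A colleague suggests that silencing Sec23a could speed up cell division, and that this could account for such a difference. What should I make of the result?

I start from what the filter assay was built for: leukocytes, which cross quickly and hardly divide during the experiment. Counting the underside silently assumes that each cell there represents one crossing. Melanoma cells do divide, so your colleague's suggestion deserves some arithmetic.

With a 20-hour doubling time, control cells would multiply about 1.3-fold in eight hours, and probably less when they start without serum. To triple the count through growth alone, the silenced cells would have to multiply about fourfold, which means doubling every four hours. Even if the controls stopped dividing entirely, the silenced cells would need a five-hour cycle. Neither is credible for melanoma cells. A substantial acceleration, say from 20 hours to 15, would raise the count by only about 10%. Faster growth before the assay doesn't add cells either, because you seed equal numbers.

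The method also relies on cells staying attached after they cross, so I wonder whether changing a secretory protein could alter retention on an uncoated membrane. For that to explain the result, at least two thirds of the control cells that crossed would have to fall off. Melanoma cells are generally well adherent, and the serum below supplies attachment proteins, so I think that is unlikely. Altered adhesion might help the cells move, but that would be a mechanism of the migration effect.

I would read a threefold increase with both validated hairpins as good evidence that silencing Sec23a increases migration through the membrane under this serum gradient. Division could contribute only a small part over eight hours, and agreement between the hairpins makes an off-target effect unlikely. You can run the experiment as planned without a mitotic inhibitor. Since the inserts have no matrix barrier, I would report the result as migration, with invasion left untested.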